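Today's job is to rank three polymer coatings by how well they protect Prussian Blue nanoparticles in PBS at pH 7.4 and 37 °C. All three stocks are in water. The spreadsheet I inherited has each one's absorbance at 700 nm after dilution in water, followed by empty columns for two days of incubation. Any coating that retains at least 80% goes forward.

Those water values could make me reject a good coating. Entering pH 7.4 reversibly blue-shifts the band and lowers it by roughly 20% in seconds, without destroying particles. That alone would use up our whole allowance. I will dilute each stock into warm PBS, read immediately against a PBS blank, and make that the tube's own reference. Retention is then 100 × later absorbance / immediate absorbance, both in PBS at 700 nm. The initial drop may vary with coating, so every tube needs its own measured starting point.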